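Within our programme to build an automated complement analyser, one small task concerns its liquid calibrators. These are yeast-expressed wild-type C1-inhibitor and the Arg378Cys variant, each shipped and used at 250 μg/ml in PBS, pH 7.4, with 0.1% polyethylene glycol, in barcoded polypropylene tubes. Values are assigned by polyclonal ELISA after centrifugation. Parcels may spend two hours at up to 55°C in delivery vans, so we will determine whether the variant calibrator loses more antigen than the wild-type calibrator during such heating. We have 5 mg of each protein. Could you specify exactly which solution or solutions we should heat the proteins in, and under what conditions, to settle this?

Start with how much material there is. At 250 μg/ml, 5 mg makes 20 ml of each calibrator. If a tube holds 0.5 ml, six heated and six unheated tubes use only 1.5 mg, so nothing forces us to dilute the protein.

Next, consider how antigen could disappear. C1-inhibitor is a serpin, and near 55°C serpins can polymerise or become latent. Polymerisation needs molecules to meet, so its rate depends on concentration, as well as on salt, pH and additives. Polyethylene glycol could have some influence, although 0.1% is far below the several percent used to precipitate proteins. Yeast glycans could matter too. But all of these travel in the van, so their effects belong in our measurement. Heating in plasma or a simpler buffer would describe a product you do not ship.

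The tube wall is a small sink. A few square centimetres, binding perhaps 0.5 μg each, remove only one or two percent of the 125 μg present. Phosphate changes pH little on warming, closed caps limit evaporation, and a small tube reaches bath temperature within minutes, which is brief beside two hours.

Finally, a polyclonal ELISA may still recognise inactive protein or small polymers that survive centrifugation. That would matter if we were measuring folding or activity. Here the value is assigned by this very procedure, so its reading is the one we want. Dividing each protein's result by its own unheated control also cancels any starting difference in antibody recognition.

Heat both proteins only in their shipping solution: 250 μg/ml in PBS, pH 7.4, with 0.1% polyethylene glycol, in the usual capped tubes at normal fill. Hold six tubes of each at 55°C for two hours and six at normal storage temperature. Bring all to assay temperature, centrifuge and run the ELISA as usual, then compare the fractions retained. I am confident this answers your shipping question.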